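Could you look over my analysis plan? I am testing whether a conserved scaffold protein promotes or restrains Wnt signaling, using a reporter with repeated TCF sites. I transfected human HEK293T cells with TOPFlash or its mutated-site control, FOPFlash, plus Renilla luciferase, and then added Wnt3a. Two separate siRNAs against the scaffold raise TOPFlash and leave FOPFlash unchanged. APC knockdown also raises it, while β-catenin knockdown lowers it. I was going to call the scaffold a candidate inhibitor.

That reading is reasonable. The setting where I would resist it is the C. elegans L4 somatic gonad. There, the multicopy TCF reporter POPTOP can climb as nuclear POP-1 accumulates, and removing LIT-1, an activator that drives POP-1 export, raises it two- to threefold. Those experiments need POP-1 localization and a fate readout before a gene is classified. Even in worms, labs disagree, so it pays to check known regulators in one's own system.

You are working in HEK293T cells, where Wnt acts by stabilizing β-catenin and does not rely on the worm's POP-1 export mechanism. Your APC and β-catenin controls already supply the check, so proceed as planned.

1. Subtract blanks and divide firefly by Renilla for each well.
2. Divide normalized TOPFlash by normalized FOPFlash for each condition.
3. Express that value relative to nontargeting siRNA with the same Wnt3a treatment.
4. Confirm knockdown and estimate uncertainty across independent transfections.

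If both siRNAs reproducibly raise the ratio, report the scaffold as a candidate negative regulator.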